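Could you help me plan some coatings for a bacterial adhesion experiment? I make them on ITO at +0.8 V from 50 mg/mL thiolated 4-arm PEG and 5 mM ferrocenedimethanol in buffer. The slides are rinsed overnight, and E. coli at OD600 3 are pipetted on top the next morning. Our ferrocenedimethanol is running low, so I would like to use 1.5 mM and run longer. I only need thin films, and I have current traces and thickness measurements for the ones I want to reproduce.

The usual approach is to extend the run until it passes the original charge. Its flaw appears when live cells are in the deposition mixture. They probably reduce the oxidized mediator, so that below about 2 mM, current can flow with little crosslinking. Your bacteria arrive the morning after the gel has formed and cannot compete during deposition. That threshold does not apply, and matching charge is a sensible way to proceed.

1. Integrate the traces from your preferred films to obtain the target charge, Q = ∫I dt. If the exposed electrode area changes, scale the target in proportion.
2. Prepare the 1.5 mM mixture with the same PEG concentration and buffer. Include a fluorescent label on about 0.1% of the PEG in your setup slides so that you can see the film.
3. Apply +0.8 V and stop when the target charge is reached. Expect a lower current and a longer run. Use the integrated charge to decide when to stop, because current falls during deposition and the required time will not scale simply with dilution.
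4. Make a reference slide with your original 5 mM settings on the same day.
5. Rinse both kinds of slide as usual and measure thickness at several positions by confocal microscopy. Keep them in the same buffer for the same period so that swelling is comparable.
6. Adjust the duration if the new film is thinner or thicker than you need. Equal charge gives a starting estimate, and a longer run lets the oxidized mediator diffuse farther, so some adjustment is ordinary.
7. Fix those settings, prepare the batch, rinse overnight and add the bacteria as planned.

The density of the culture you add afterward has no bearing on how much mediator the coating needs, so you can go ahead with the smaller amount.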